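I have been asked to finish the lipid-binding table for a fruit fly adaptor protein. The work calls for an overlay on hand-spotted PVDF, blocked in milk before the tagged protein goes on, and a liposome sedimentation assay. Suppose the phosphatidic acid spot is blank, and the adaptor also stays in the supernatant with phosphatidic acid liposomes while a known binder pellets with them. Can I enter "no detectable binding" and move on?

An overlay spot appears when protein attaches to dried lipid, stays through the washes and is picked up by antibodies. A blank can therefore mean either that the protein does not bind or that the procedure missed the interaction. On hand-spotted PVDF, blocking before adding protein can make real spots faint or absent. If this membrane were my only evidence, I would repeat it by putting a dried strip straight into fresh blocker containing the adaptor for 1.5 hours.

But I would also have the sedimentation result, and that assay has no blocking step. Whatever pre-blocking does to a membrane, it cannot explain why the adaptor stays in the supernatant. The known binder in the pellet would show that the liposomes are usable and that the assay can detect an interaction with this lipid.

The blank would thus agree with an independent, working test, and I have no need to redo the overlay. I will enter "no detectable binding to phosphatidic acid under these conditions", cite the sedimentation result and its control, and move on.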